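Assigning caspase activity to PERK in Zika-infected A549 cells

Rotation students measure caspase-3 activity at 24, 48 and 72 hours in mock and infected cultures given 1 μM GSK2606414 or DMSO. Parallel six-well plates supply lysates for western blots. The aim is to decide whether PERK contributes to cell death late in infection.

The customary PERK-only check overstates selectivity, because the drug can also partly lower phospho-IRE1α at 48 and 72 hours while sparing it at 24.

1. Blot PERK, phospho-IRE1α and total IRE1α at every harvest, since ATF4 and spliced XBP1 fade before sensor phosphorylation does.

2. Compare phosphorylated-to-total IRE1α ratios between drug and DMSO across at least three experiments, because existing evidence is limited.

3. Titrate wherever the ratio falls, but expect that both sensors may respond together. If they do, report both and test the caspase result by PERK depletion.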